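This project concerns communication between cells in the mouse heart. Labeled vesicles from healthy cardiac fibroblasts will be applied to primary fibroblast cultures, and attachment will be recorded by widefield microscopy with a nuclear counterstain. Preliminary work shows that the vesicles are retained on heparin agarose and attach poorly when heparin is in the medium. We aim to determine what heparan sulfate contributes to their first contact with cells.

The primary comparison will be heparinase I/III versus mock digestion, performed separately on cells and vesicles. Heparin competition will not determine our conclusion, because it can occur even when native heparan sulfate restricts attachment.

Acquisition must accommodate a several-fold increase, since fibroblast binding can reach about 2 to 2.5 times baseline after either surface is digested. We will fix gain using a digested pilot and verify linearity over 0.1 to 5 times mock. Saturated runs will be repeated because they understate increases.

Valid runs will require confirmed heparan sulfate removal and reduced binding of a known dependent ligand. Repurified vesicles must match in count, size, and brightness. Chondroitinase ABC will test specificity.

After one hour of binding at 4°C, we will measure integrated fluorescence per nucleus under one threshold per experiment. We will report exp(mean(ln(digested/mock))) across independent preparations, with a two-sided t-test of the log ratios against zero. Higher binding will support a barrier, and lower binding an attachment role. Existing evidence is limited and conflicting, so we will establish the direction for these cells without inferring uptake.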